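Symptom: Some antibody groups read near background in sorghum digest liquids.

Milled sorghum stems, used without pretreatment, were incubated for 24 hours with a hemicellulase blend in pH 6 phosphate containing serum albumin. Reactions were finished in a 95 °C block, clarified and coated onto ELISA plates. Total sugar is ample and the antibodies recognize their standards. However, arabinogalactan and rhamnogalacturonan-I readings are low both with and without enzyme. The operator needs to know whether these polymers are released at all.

Likely cause: The hot block may have taken them out of solution. Five minutes at 95 °C can remove much of both signals, probably because the glycans are bound to proteins that precipitate. Agreement among tubes that were all heated does not rule this out. Clarifying first and heating afterward is unlikely to help.

Remedy: Make fresh digests and keep the liquid cold once incubation ends.

1. Set up enzyme-only blanks and two replicated sets of sorghum without enzyme. Heat just one of those sets as before.
2. Stop all other tubes with 5 minutes on ice.
3. Spin for 15 minutes at 4,000 × g and 4 °C, and put the cold supernatants through low-binding 0.2 µm filters.
4. Snap-freeze aliquots sized for one use and hold them at −80 °C. Concentrate by lyophilizing if necessary.
5. Determine total sugar on a spare, and thaw working aliquots on ice immediately before coating.
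6. Use one dilution throughout to assess release. To assess composition, dry down 50 µL at 6 µg/mL glucose equivalents, giving 300 ng per well.

Deciding check: Examine the two control sets one antibody group at a time. Lower readings in the heated set identify the stop as a source of loss. Permit heating only where the sets agree within replicate variation.

Further checks: Surviving enzyme may act while plates dry. Spike clarified control liquid with a little soluble xylan, split it, and add enzyme to one half just before coating. If that half reads lower, use heat-inactivated aliquots for xylan and unheated ones for pectins and arabinogalactans. Confirm digestion by reducing sugars or mass spectrometry, since short xylan fragments do not coat.

Scope: The evidence is narrow and provides no correction factor. Albumin may contribute, so repeat the comparison if you change buffers. Heating is less of a concern for solid residues and ammonia-pretreated grass.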